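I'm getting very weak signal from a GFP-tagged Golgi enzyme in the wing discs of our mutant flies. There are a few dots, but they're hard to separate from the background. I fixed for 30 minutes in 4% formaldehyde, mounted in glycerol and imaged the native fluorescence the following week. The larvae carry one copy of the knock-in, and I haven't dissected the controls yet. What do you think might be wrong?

My best bet is that a modest signal has faded during fixation and storage. Golgi enzymes are often scarce at endogenous levels, and you have only one tagged copy. The dots may well be real, since fly Golgi stacks are scattered puncta rather than a ribbon.

The quickest test is to dissect mutant and control larvae, each with one copy, alongside untagged larvae. Image some discs live in Schneider's medium and some freshly fixed, using identical settings.

- If live discs look good but fixed ones don't, fixation is the problem. Use fresh, methanol-free 4% formaldehyde in PBS for 15 to 20 minutes at room temperature.
- If freshly fixed discs look good, blame the mounting or storage. Use 80% glycerol buffered to pH 8 to 8.5 with antifade, keep slides dark at 4°C, and image within a day or two. Keep nail polish away from the sample, as its solvents can quench GFP.
- If both tagged genotypes are dim even live, expression is probably just low. Stain with anti-GFP, typically at 1:500 to 1:1,000 overnight at 4°C, followed by a far-red secondary to avoid most autofluorescence. Two copies should roughly double the signal if your cross allows it.
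- If only the mutant is dim, you may have a phenotype, with the enzyme mislocalized or degraded. Confirm that those larvae inherited the knock-in, then compare protein levels on an anti-GFP blot.

For imaging, use a confocal with a 60x or 63x oil objective and your most sensitive detector, opening the pinhole to about 1.5 Airy units if needed. Find the discs by transmitted light to spare the GFP.

I would include the antibody staining in the very next round, with a Golgi marker such as GM130 or Golgin-245. Real puncta should overlap or sit just beside the marker and be absent from untagged discs. If they remain faint, try tyramide amplification, though it is less quantitative.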